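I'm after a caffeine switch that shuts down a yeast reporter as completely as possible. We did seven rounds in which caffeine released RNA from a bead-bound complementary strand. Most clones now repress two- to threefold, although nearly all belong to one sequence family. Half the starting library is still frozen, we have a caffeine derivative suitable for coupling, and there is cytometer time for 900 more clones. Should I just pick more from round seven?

More picking will mostly return the same family. Your rounds also selected against aptamers that fold up their own docking sequence, and a stronger repressor could be among those.

Take the frozen library through about ten rounds of column SELEX, which needs no docking. Make sure coupling leaves caffeine's likely binding groups exposed. In each round, pass the RNA over blank resin, load it on caffeine resin, rinse with twelve column volumes and recover it with about 500 µM caffeine.

Move rounds six, eight and ten into the reporter's 5′ UTR and presort for expression without caffeine. Test 100 clones from each, then spend the other 600 on the last two pools. Keep going even if the typical clone does nothing, because binders that also switch may be scarce. Score each by normalised expression without caffeine over that with it.

Retransform any standout, check its docking, and tune its closing stem. Keep your present family as a fallback, since there is too little evidence to promise a better one.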